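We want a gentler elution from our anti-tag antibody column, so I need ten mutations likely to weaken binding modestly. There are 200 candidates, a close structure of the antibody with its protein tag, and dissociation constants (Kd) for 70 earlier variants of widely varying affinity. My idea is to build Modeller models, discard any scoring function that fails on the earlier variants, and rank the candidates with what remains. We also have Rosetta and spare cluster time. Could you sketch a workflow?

Select the model builder along with the score before ranking anything. For VRC01 antibody variants binding two related antigens, using Rosetta in place of Modeller roughly doubles FoldX's correlation with affinity. Your complex might respond differently, but a similar effect would make your screen eliminate a score worth having.

Hold back 15 measured variants. For the other 55, make ten models each in both programs, with matching template, minimization and preparation, including RepairPDB for FoldX. Average each score per variant and correlate it with ΔG = RT ln Kd. Extend to twenty models if correlation is still improving with model count. Then bootstrap over variants to put an interval on the difference between builders.

An indecisive interval means you need more measured variants. A clearly small difference means you can use the cheaper builder, changing scores if both correlations are weak. With a clear gap, take the better builder and score pair and confirm it on the held-back variants. Rank the 200 candidates with that protocol, and measure your ten picks before making columns.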